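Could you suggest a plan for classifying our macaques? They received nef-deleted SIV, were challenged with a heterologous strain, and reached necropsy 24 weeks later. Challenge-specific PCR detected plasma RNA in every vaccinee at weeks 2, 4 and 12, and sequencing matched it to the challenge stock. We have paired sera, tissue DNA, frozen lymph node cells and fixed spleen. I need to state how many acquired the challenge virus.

Your PCR results already answer this. Classification months after challenge becomes difficult when a vaccinee has never shown challenge viraemia, because it may have been infected and controlled the virus unnoticed. Such an animal needs lymph node T cell testing against challenge-only Nef peptides and tissue staining for wild-type Nef. Every one of yours had repeated, sequence-confirmed viraemia, so there is no negative result to resolve.

1. Complete the routine check of extraction blanks, no-template wells and pre-challenge plasma.
2. Record every vaccinee as overtly superinfected, giving the date of its first positive sample.
3. Run strain-specific PCR on tissue DNA to describe where each virus was found.
4. Compare anti-p27 titres in the paired sera. A rise corroborates the call, but an unchanged titre does not overturn it.

An animal that had become PCR-negative by week 24 keeps its classification, since its infection is already documented. Report viral loads separately if you want to describe control. The node cells and spleen can stay in storage, as Nef assays would not change your count.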